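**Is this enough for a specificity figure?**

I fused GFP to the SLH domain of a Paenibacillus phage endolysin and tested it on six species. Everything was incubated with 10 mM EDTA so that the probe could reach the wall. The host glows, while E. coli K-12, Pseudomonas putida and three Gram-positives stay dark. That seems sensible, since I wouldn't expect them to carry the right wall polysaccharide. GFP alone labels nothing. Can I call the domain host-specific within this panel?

**Best answer**

Not yet. Those five species are unresolved until you have seen them without EDTA. The chelator releases lipopolysaccharide and disrupts S-layers, so it can strip a surface ligand from Gram-negatives and Gram-positives alike. Lacking the usual polysaccharide doesn't settle things either, because an SLH domain can label intact E. coli.

Split all six exponential-phase cultures after washing. Start with about 0.16 µM probe in 50 mM Tris-HCl, pH 7.4, adding 10 mM EDTA to just one tube of each pair. Incubate for an hour at 37°C, wash twice, and score cells that look intact by phase contrast.

- A species labeled only without EDTA belongs in your binding range.
- Labeling in both tubes fits an anchored ligand.
- A brighter EDTA tube suggests masked or occupied sites.
- Two dark tubes justify "no detectable binding" for that strain.

Check surprising positives with a binding-site mutant that you have shown fails on the host. Evidence on how often EDTA hides binding is thin, so your claim may survive, but it has to rest on the untreated tubes.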